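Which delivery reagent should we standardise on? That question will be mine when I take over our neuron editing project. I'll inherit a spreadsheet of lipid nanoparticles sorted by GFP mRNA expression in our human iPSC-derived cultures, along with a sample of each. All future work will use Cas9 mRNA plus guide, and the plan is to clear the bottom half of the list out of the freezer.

Nothing should leave the freezer yet. The sheet will tell me which particles deliver RNA, but its order may not survive a switch to Cas9. In these cells, a severalfold lead in GFP can come with editing that is less than half a competitor's. My best reagent could be in the bottom half.

Has anyone compared these same particles with equivalent editing cargo in our cell type? If so, I can use that. Otherwise I need sequence data from both ends of the list.

I'll set up triplicates with a single chemically modified guide. For each well of 20,000 cells in 100 µL, that means 62.5 ng of guide and 62.5 ng of Cas9 mRNA. Neurons acquire indels slowly, so I'll collect every well at two weeks and write down how well the cells survived.

The bulk order can wait for a repeat with new particles and new cells. If the top row also edits best, it stays. If not, I'll standardise on the strongest editor that the cultures tolerate.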